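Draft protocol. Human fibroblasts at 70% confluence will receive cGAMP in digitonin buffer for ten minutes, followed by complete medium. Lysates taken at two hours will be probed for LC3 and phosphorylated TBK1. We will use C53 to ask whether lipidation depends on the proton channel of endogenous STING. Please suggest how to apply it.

Comments. You are inhibiting a protein that must travel before it acts. If the inhibitor also halts the journey, the whole loss gets attributed to the final activity. Prolonged bafilomycin poses this problem: meant to stop digestion in lysosomes, it can leave cargo in the Golgi, probably by preventing departure.

Most lipidation occurs after STING leaves the Golgi, so a transport block would masquerade as channel dependence. C53 applied with cGAMP can cause such a block, leaving pre-Golgi puncta that still support TBK1 phosphorylation. Since laboratories report differing results, examine this in your fibroblasts.

1. Fix cells at 0, 30, 60, 90 and 120 minutes after cGAMP alone, and stain STING, GM130 and LC3.
2. Find when the Golgi fraction of STING peaks without LC3 puncta. Expect 30–60 minutes.
3. Add C53 at that time and keep it on until lysis. Don't pretreat, or put it in the digitonin buffer or recovery medium.
4. Run cGAMP-only, C53-only and simultaneous-addition controls.
5. Image matching coverslips confocally, and interpret lost lipidation only where STING has both reached and left the Golgi.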